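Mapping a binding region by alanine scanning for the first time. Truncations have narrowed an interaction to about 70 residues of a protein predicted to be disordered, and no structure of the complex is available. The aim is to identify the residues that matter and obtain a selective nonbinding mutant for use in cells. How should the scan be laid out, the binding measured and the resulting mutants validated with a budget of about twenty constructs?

I would scan in blocks of five alanines, then resolve the important blocks into single residues. Fourteen blocks cover the region, leaving six constructs for the second round.

First, align orthologues, search the ELM database and try AlphaFold with the partner. Disordered regions often bind through a short conserved motif, so use these to place block boundaries and prioritise residues. Leave native alanines alone, and remember that replacing glycine or proline also changes backbone behaviour.

Make the mutants in the smallest fragment that binds robustly, fused to GST or MBP. For a first pulldown, try 5 to 10 µg of bait with purified partner or lysate for an hour at 4 °C, followed by three quick washes in 150 mM NaCl with 0.1% NP-40. Include wild type and tag alone, check that baits are intact, and quantify three independent experiments. Titrate the partner with wild type first, because saturation hides partial defects. If binding requires phosphorylation, use co-immunoprecipitation from mammalian cells instead.

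Spend the remaining constructs on about four single substitutions, favouring conserved hydrophobic residues, and two full-length versions carrying the best one to three changes. If no block abolishes binding, suspect redundant contacts and combine the partial hits. With purified partner, synthetic peptides and fluorescence polarisation give affinities without more cloning. Aim for at least a tenfold loss.

Validate the full-length mutants in cells by checking that:

- Expression and localisation match wild type, since mutations can remove degradation or targeting signals.
- Co-immunoprecipitation of the endogenous partner falls to near background.
- Another partner or an unrelated activity is retained, which is your evidence for selectivity.
- Wild type rescues a knockout or knockdown at near-endogenous levels, so that failure of the mutant is interpretable.

If possible, choose two mutants that disrupt different contact residues. The same phenotype from both is much harder to explain as a side effect.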